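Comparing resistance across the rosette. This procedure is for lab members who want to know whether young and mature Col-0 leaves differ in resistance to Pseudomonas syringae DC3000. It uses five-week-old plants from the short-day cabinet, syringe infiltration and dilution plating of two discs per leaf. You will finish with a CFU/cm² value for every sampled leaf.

1. Include a coronatine-deficient mutant and its wild-type parent. Wild type can grow equally at both ages while the mutant grows more in young leaves.
2. Infiltrate each separately at OD600 0.0002, using both ages on each plant to control for plant variation.
3. Count at day zero to verify delivery, and again at 48 hours.
4. Calculate each strain's young-minus-mature mean log₁₀ CFU/cm² and test the age × strain interaction. Results differ among labs, so this checks the pattern locally.
5. If the mutant's gap is clearly larger, keep both strains and report both.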